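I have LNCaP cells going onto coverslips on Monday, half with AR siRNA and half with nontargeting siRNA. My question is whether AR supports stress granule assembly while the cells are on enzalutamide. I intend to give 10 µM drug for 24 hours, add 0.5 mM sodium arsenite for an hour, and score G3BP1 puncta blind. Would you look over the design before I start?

Cut the arsenite to 20 µM. That should do nothing alone but trigger granules after enzalutamide, whereas anything beyond about 100 µM hides AR's contribution. Check 0, 10, 20, 50 and 100 µM for an hour in nontargeting cells, with and without drug, and use the lowest dose that works only with enzalutamide.

Then fix coverslips from both drug-treated groups at 30, 60 and 75 minutes. Expect knockdown cells to trail at the first two times and catch up around the third, and call this delayed assembly. The window is not widely validated, so confirm with another siRNA.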